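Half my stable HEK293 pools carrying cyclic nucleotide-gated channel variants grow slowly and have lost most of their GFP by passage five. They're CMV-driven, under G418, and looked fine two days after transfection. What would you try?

I would switch to doxycycline-inducible expression. Most likely, some variants open at resting cyclic nucleotide levels and load the cells with calcium and sodium, so low expressers take over while keeping their G418 resistance. Weak selection or CMV silencing could also cause GFP loss, but they explain the slow growth less well.

To distinguish these, transfect an affected variant beside wild type and, ideally, a pore-dead version of that variant. Follow GFP and viability for five days without G418. Faster loss with the conducting variant points to channel toxicity. Also check that your G418 kills untransfected cells within two weeks. If these are 293T cells, they are already resistant and need another antibiotic.

For the rebuild:

- Use Flp-In T-REx 293 cells or a Tet-On vector, selecting uninduced in tetracycline-free serum.
- Keep the resistance gene on its own constitutive promoter, and freeze stocks early.
- Titrate doxycycline from 1 to 1,000 ng/mL for 16 to 24 hours before assaying.
- If uninduced cells still struggle, try a few millimolar extra magnesium to reduce channel current, washing it out before experiments.

If the pore-dead version is equally toxic, suspect folding stress and induce gently at 30 degrees. Transient transfection remains a good fallback, since day two looks fine. Note which variants failed, as they may be your gain-of-function mutants.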